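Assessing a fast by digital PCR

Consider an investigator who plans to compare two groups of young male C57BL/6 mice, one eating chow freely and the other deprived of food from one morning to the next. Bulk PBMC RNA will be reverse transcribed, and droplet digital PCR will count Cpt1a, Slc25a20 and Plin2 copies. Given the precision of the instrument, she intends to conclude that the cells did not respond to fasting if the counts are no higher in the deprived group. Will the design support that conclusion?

Digital PCR counts arise from dividing cDNA among thousands of droplets and scoring those that contain the target. They describe only the transcripts chosen, and precision cannot rescue an unsuitable choice. These three PPARα targets increase in fasting human PBMCs. In mice of this kind, a 24-hour fast leaves Cpt1a and Slc25a20 without a clear gain and lowers Plin2. The design could therefore declare responsive cells unresponsive.

The essential repair is to include Srebf1 (the Srebf1a transcript), Insig1 and Scd1. These belong to the SREBP-1 pathway, and a reduction in all three at group level confirms the response.

Because outcomes are not uniform between laboratories, both panels should first be examined in paired samples from the investigator's own animals. She should collect fed blood, allow a week's recovery, and collect fasted blood at the same hour. She should also verify the fast by weight loss and elevated ketones, and establish that the reference transcripts are stable.

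PPARα targets that rise in this check may be retained. Where only the SREBP-1 genes change as expected, she should base the main comparison on them.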